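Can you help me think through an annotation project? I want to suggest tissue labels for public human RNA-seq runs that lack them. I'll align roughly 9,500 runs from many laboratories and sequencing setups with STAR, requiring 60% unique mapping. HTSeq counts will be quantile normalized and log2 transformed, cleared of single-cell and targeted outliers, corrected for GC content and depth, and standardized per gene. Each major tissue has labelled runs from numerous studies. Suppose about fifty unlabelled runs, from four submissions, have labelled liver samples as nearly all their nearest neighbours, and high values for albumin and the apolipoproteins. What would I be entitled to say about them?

Let's ask what else could put these fifty runs beside liver. The obvious candidate is study of origin, since library preparation, read length and RNA quality all leave marks that our normalization won't fully remove. To produce this result, though, those marks would have to outweigh tissue identity and steer four submissions towards liver references, which come from numerous studies. Liver is among the most distinctive tissues, with albumin and several apolipoproteins expressed orders of magnitude above their levels in most others. Technical differences can rearrange samples within that group, but they are very unlikely to create the whole programme.

Next, we can ask whether per-gene standardization has made a little liver contamination look impressive. That might raise a few marker scores, but it would hardly make nearly all the nearest neighbours liver, because the rest of the profile would still belong to the original tissue. The markers and neighbours come from the same counts, yet their agreement tells us that the similarity has a sensible biological basis.

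Finally, we have to consider how fine a label we can give. Primary hepatocytes, liver tumours and lines such as HepG2 share much of this programme and could have liver as their closest available match. That is a real limit on claims about specimen type or health, although it leaves hepatic identity intact. The submission descriptions, along with AFP and mature cytochrome P450 expression, could refine it.

So we are entitled to say that these runs are very probably liver or liver-derived, and to suggest liver as their label with high confidence. We should mark it as inferred from expression, record the neighbour fractions, marker values and four source submissions, and leave normal tissue, tumour or culture status unspecified.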